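Inducible switches let microbiologists choose when a gene turns on. A tetracycline-responsive cassette that does this in E. coli, however, can be almost fully active without inducer in Pseudomonas putida, possibly because repressor is scarce. Induced and uninduced cultures then look alike.

Cell biologists mutate the cleavage site of the secreted protein GDF15 to study its precursor alone. This restricts processing in some lines, but Caco-2 cells still release a mature-sized product, perhaps cut at a second site. The mechanisms differ, but each control earns its reputation in one setting and loses its validity in another.

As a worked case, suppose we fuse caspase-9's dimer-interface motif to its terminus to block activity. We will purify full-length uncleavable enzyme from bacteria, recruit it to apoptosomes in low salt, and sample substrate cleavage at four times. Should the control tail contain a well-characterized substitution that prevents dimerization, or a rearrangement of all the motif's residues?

The substitution's credentials come from elsewhere, and whatever function it spares may become substantial when circumstances change. Moving it from dimer to tail is our change of host. In the dimer, both partners are damaged. In the fusion, one damaged motif is held against an intact surface. Under the planned conditions this tail can abolish activity, probably through residual binding. Test and control would look alike, as the two cultures do, and we would reject a specific inhibitor.

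Choose the rearranged tail, and regard point mutants as weakened competitors. Although the weakly dimerizing cleaved enzyme tolerates the point-mutant tail, a stronger dimerizer may grip it more tightly instead of displacing it. Keep the composition and a six-residue linker, and put the key contacts out of register. At equal protein concentrations, require inhibition by the native tail and unfused levels of activity from the scramble. Repeat that comparison whenever the enzyme form, activator or buffer changes.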